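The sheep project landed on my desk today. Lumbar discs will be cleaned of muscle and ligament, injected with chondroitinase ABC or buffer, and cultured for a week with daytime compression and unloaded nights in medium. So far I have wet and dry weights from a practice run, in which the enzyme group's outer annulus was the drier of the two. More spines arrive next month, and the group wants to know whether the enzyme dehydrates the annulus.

Drier than buffer discs does not necessarily mean drier than at dissection. Both groups spend their nights in medium, where a control outer annulus can swell beyond its fresh water content. In bovine discs, this can make papain-treated tissue look dehydrated although it remains near native. Our practice weights cannot tell me which group moved, so above all I need day 0 discs from the same sheep.

The evidence is thin, other labs' results are mixed, and our species and enzyme differ. I will first compare fresh and buffer discs in a pilot to check for swelling and set the sample size. Then I will proceed as follows.

1. I will randomize each sheep's discs to day 0, buffer and enzyme, and fix a margin for calling two groups equivalent.
2. I will wash all discs identically and sample day 0 discs on dissection day. Both cultured groups will come out after overnight recovery.
3. I will cut about 50 mg each of outer annulus, inner annulus and nucleus, keeping them separate so that local swelling stays visible.
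4. I will weigh immediately, lyophilize to constant mass, and calculate water (%) = 100 × (wet − dry)/wet.
5. For each region, I will estimate buffer minus day 0, enzyme minus day 0, and enzyme minus buffer, accounting for sheep and adjusting the confidence intervals for multiple comparisons.
6. I will measure glycosaminoglycan in dried tissue and medium, because substantial digestion can barely alter hydration.

Enzyme discs below day 0 would support dehydration. If buffer discs rise while the enzyme-minus-day-0 interval fits inside my margin, I will write that treated discs lacked the culture-associated swelling, without claiming protection. If buffer discs rise and enzyme discs fall, I will report both contributions.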